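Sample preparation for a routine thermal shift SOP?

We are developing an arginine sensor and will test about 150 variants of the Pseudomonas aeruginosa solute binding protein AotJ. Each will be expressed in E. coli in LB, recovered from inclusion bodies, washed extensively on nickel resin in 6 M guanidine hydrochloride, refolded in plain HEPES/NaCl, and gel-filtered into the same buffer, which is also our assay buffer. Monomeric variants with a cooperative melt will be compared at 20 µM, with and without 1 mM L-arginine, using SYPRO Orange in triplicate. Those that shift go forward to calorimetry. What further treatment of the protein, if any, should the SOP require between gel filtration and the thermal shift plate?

Solute binding proteins often carry ligand through purification, and LB-grown cells contain plenty of arginine. If AotJ arrived already occupied, its reference melt would be raised and a good binder could show a reduced shift. I need to work out whether any arginine can survive this particular route.

Retention requires a folded binding cleft. These proteins start in inclusion bodies and are then held on resin in 6 M guanidine, which should unfold them and release anything bound. Even if each wash removed only 90% of the free ligand, five would lower it a hundred-thousandfold, far below the amount of protein. Arginine is a common refolding additive, but this refold uses plain HEPES/NaCl, so nothing puts it back. Stripping the protein again would repeat a step already done.

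Could guanidinium itself linger, given its resemblance to the arginine side chain? It lacks the amino and carboxyl groups needed for tight recognition, so it should exchange quickly and separate during gel filtration, along with imidazole and free nickel. The column also leaves the protein in assay buffer, so dialysis has no mismatch to correct. Misfolded material is a more plausible nuisance with SYPRO Orange, but requiring a monomer with a cooperative melt deals with most of it.

As for the amounts, 1 mM arginine is a fiftyfold excess over 20 µM protein, so depletion is negligible. It is also about a hundredfold below the concentrations at which arginine acts as a general solution additive. Very weak binders may not shift, but further cleanup would not rescue them, and calorimetry will test those that do. Across 150 variants, extra handling would mainly cost time and protein.

I would require no further treatment. The SOP should take the monomer fraction from gel filtration, adjust it to give 20 µM in the same buffer, and proceed to the plate as planned. I am confident the denaturing wash already provides effectively ligand-free protein.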